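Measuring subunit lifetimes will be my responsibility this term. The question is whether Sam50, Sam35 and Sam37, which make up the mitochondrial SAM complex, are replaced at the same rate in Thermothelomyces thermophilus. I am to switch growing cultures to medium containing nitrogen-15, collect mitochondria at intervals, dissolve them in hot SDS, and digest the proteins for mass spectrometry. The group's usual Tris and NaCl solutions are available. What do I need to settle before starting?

I should first decide whether this complex needs a special buffer. SAM from this fungus forms artificial dimers when it is extracted in the mild detergents LMNG or GDN and purified in GDN. Having 200 mM arginine present from extraction to affinity elution tips it toward single complexes, and I would want that for a structure.

My mitochondria go straight into hot SDS, however. No assembled complex survives, and what I measure is the isotope content of peptides, which was fixed when the cell made each protein. I therefore have no use for the additive or for a gel of intact complexes.

My effort belongs in the sampling and the growth correction.

1. I will grow replicate cultures in defined medium, take an unlabeled sample, and transfer the washed mycelium to medium whose only nitrogen source carries the label.
2. I will harvest at several times spanning a few doublings, recording dry mass to obtain the growth rate, μ, during exponential growth.
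3. I will isolate mitochondria in the cold with protease inhibitors and denature them immediately.
4. I will reduce and alkylate the proteins, remove the SDS, and digest with trypsin.
5. For several unique peptides per subunit, I will calculate the old fraction, f, as the unlabeled signal divided by the total. Partly labeled peptides count as new, because the amino acid pools take time to change over.
6. After that initial lag, I will fit ln f against time and call the slope −k. Growth dilutes old protein even when none is destroyed, so the degradation rate is k − μ. Where that is clearly above zero, the half-life is ln 2/(k − μ).
7. I will compare the three degradation rates against the scatter between cultures.

The usual solutions cover all of this, so I will order the labeled medium and start the cultures.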